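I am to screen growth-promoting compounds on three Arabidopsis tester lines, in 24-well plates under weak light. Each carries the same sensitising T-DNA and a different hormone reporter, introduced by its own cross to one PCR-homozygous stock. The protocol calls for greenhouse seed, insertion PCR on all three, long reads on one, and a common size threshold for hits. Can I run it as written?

The common threshold assumes that three separately derived tools are interchangeable, on the strength of a close look at one. But every derivation samples the starting material afresh. If that material varies in ways the entry test ignores, the products can pass identically and behave differently.

For me, the samplings are the three crosses and the entry test is the PCR. If one tester has a flanking duplication that stunts it in weak light, useful compounds could fall below my threshold. Others might relieve the duplication's effect, and I'd chase them as modifiers of the disrupted gene.

I know that lines with the same T-DNA can differ by a large rearrangement immediately next door, probably because the original stock was mixed. With evidence from only one locus, I can't put odds on it. Still, one clean assembly won't validate the other testers, and neither will a normal appearance in the greenhouse.

Before dispensing compounds, I'll record each line's founder and order long reads from all three screening batches. Each gets its own assembly and a depth plot extending several hundred kilobases both ways, because a long duplication can leave the immediate flanks looking right. Relative to the genome median, I want about 1 throughout. If I see a block at 1.5 or 2, I'll design a breakpoint PCR, screen the stock, and remake that tester from a plant without the variant.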